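An acceptance rule modelled on the best-behaved examples throws away real examples that behave differently.

DNA from phenolic-rich roots, extracted with an inhibitor-removing kit, can have dreadful absorbance ratios and still amplify fungal targets. Contaminants that absorb ultraviolet light need not inhibit polymerase once diluted, so a purity threshold discards usable samples.

Nucleosome mapping usually keeps only DNA fragments of the length that an intact particle protects from nuclease. Fragile particles are cut into shorter pieces, even by light digestion, and the promoters they occupy look empty. Both rules demand something that a true positive can do without.

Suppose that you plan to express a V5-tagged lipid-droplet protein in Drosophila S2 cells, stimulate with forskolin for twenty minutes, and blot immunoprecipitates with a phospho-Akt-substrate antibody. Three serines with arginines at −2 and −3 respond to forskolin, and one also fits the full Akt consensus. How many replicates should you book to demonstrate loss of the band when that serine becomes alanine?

The booking assumes that the consensus sorts detected from undetected sites. It stands where the purity threshold and length window stood, and the other two serines are the rejects. If they contribute, you will overestimate the loss, plan around the wrong effect, and perhaps blame noise for a persistent band. Replication cannot remove that signal.

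Akt-substrate antibodies can bind PKA-type sites that have no −5 arginine, so the band may disappear only with combined mutations. The mutant evidence is narrow, and for your fly protein this is a suspicion to test. First book a pilot with wild type, each single mutant and the triple, with and without forskolin. Normalise to V5, then divide each mutant's stimulated-minus-basal signal by that of wild type. If several sites contribute, the singles should retain induction while the triple loses it. Set replicate numbers from the measured effect and its variability.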